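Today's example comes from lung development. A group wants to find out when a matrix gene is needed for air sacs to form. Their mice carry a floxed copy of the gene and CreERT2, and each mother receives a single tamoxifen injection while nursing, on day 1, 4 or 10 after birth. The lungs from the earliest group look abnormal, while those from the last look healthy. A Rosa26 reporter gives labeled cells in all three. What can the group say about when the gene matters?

They can say little until they know how much of that gene each group lost. With delivery through milk, measured deletion can drop so steeply with age that scaling by weight overestimates it tenfold. For kidney Pkd1, think of a quarter of alleles around day 2 and a hundredth after the first week. That pattern rests on little evidence, its cause is unknown, and lung needs its own calibration. A reporter may not follow your gene.

First, and above all, pilot every induction day and dose at the target locus. If you need substantial deletion, start on day 1 or 2, and expect higher doses to level off.

Second, sample several litters, because litters can differ greatly. If affected pups carry a rearranged null allele that distorts copy counts, use Cre-positive flox/+ littermates.

Third, run duplex droplet digital PCR with about 100 ng of DNA per 25 µL, placing one amplicon inside the floxed region and one outside. Call the inside/outside ratio R and its wild-type value R0. Percent deletion is 200 × (1 − R/R0), with 100 replacing 200 for flox/flox mice. Excised DNA can linger as circles that score as undeleted, so confirm each induction age with a calibrated assay across the recombined junction.

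Fourth, establish the noise in undeleted controls. A ratio standard deviation of 0.02 means about four percentage points in heterozygotes. Report anything within the noise as an upper bound that assumes no retained circles.

Fifth, prepare for 1% deletion or less on day 10, where counting statistics favor the junction assay. In heterozygotes, 100 ng holds about 17,000 floxed copies, so 1% is about 170. Merge wells to reach at least 100 positives, giving about 10% counting error.

Finally, include day 2 and uninduced samples as run controls. Credit developmental stage for the healthy lungs only if deletion proves comparable.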